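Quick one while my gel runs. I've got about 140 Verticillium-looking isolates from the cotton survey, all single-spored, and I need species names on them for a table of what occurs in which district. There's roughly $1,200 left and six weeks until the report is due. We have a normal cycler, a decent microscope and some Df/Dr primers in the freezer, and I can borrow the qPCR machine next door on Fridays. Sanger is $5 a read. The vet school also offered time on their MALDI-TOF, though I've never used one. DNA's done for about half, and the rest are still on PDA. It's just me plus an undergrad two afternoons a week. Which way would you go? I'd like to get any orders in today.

I'd sequence ITS from all 140, which is $700 at one read each. Most will probably be V. dahliae, but Df/Dr can give the same 490 bp band from Gibellulopsis nigrescens, a lookalike also found on cotton. That may depend on reaction conditions, but naming by band alone could skew your district table.

Today, order master mix for about 400 reactions, PCR cleanup reagent, Chelex, ITS1/ITS4, A1f/A1r and the published Verticillium actin primers. Have the undergrad make Chelex boil preps from young mycelium of the remaining isolates, testing eight first, while you amplify the existing DNA alongside a known isolate and a water blank. Repeat failures at a 1:10 dilution.

Place the reads in a tree with authenticated Verticillium and G. nigrescens references, since top database hits can mislead. ITS alone won't reliably separate the closest species, so sequence actin from ambiguous isolates. Run A1f/A1r on those grouping with V. dahliae to exclude V. longisporum, which can share its ITS but gives a 310 bp band. Borrow positive control DNA for that. Allowing 20 extra reads leaves $400 for reagents, so it just about fits, in four to five weeks. Check the plates for microsclerotia as supporting evidence, and list anything unsequenced as presumptive.

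I'd skip MALDI-TOF, because a veterinary library is unlikely to cover these species well, and qPCR adds little for pure cultures.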